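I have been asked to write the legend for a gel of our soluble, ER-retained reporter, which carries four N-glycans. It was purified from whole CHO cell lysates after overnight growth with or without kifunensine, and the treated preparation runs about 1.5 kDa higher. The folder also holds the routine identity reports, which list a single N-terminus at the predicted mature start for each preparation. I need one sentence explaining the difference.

Could the polypeptide account for this? That worry arises with proteins such as EDEM1, whose signal sequence comes off slowly. Long treatment might favor the uncleaved form, adding about as much mass as retained mannose would. Here, both preparations begin at the same mature residue, so the signal sequence is gone in both.

I can use the ordinary interpretation. Dividing 1,500 Da by four glycans and 162 Da gives roughly two extra mannoses each. My legend will read, "Kifunensine slowed the reporter's migration, consistent with inhibited mannose trimming."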